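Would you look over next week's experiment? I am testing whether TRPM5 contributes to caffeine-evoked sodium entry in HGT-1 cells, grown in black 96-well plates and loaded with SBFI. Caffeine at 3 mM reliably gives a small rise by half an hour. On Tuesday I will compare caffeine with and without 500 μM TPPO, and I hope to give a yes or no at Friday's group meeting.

Tuesday's comparison would probably give you a false no. TPPO at that concentration raises the SBFI signal about as much as your caffeine does, so together they roughly double the response. Yet most of caffeine's effect disappears when TRPM5 is knocked down. Nicotine is a poor substitute because it depresses the baseline, and the TRPM4 blocker 9-phenanthrol interferes spectrally with SBFI.

Spend the week starting knockdowns instead.

1. Silence TRPM5 and TRPM4 individually, with mock and non-targeting controls, and confirm by qPCR.
2. Give every group vehicle and caffeine, using six wells each in four or more independent experiments.
3. At 30 minutes, use the 340/380 ratios to obtain each response as R(caffeine)/R(vehicle) − 1.
4. Calculate 1 − response(knockdown)/response(control). Consistent inhibition supports involvement, provided the rise disappears in sodium-free buffer.

Lower TPPO doses may behave differently, so titrate it alone if you want supporting pharmacology. At a dose that leaves the baseline steady, compare combination minus TPPO with caffeine minus vehicle. If there is none, rely on the knockdowns.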